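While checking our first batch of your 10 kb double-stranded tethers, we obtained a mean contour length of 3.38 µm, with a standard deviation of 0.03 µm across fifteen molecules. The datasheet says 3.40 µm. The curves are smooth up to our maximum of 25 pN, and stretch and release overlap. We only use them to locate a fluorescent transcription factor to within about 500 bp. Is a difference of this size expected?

Yes, that is expected, and your tethers are fine to use. The difference is 20 nm, or 0.6%, which is within normal uncertainty from distance calibration, bead size and curve fitting. The 3.40 µm figure is itself the nominal length for 0.34 nm per base pair. Your small spread and smooth, overlapping curves are what good single duplex tethers should give.

The difference amounts to about 60 bp over the whole molecule, well inside your 500 bp requirement. When you map the transcription factor, express its position as a fraction of the distance between the DNA ends at the bead surfaces and multiply by 10 kb, which cancels any uniform scale error. Imaging at about 5 to 10 pN keeps the DNA straight and steady. If the tether can attach either way round, allow for mirrored positions when you pool molecules.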